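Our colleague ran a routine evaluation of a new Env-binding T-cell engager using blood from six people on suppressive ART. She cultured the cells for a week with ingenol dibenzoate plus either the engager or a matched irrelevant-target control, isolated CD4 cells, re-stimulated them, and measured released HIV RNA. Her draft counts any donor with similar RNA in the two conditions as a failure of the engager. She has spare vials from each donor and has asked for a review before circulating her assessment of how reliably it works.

The matched control is a good choice, because comparison with untreated cells could exaggerate killing. However, two arms cannot support the word "failure". Ingenol dibenzoate activates PKC, and pretreatment with such an agonist can lower re-stimulated RNA on its own, possibly by depleting or desensitizing responsive cells. Similar values could mean that the engager did nothing, or that the agonist had already removed the signal it would have reduced.

She should repeat the assay with vehicle and agonist-only arms for all six people. The effect varies by donor, so a pilot on someone else's cells would not help identify who is affected.

First, she should set up replicates of vehicle (V), agonist (A), agonist with control (C), and agonist with engager (T), keeping bispecific totals matched and antiretrovirals present throughout. After seven days, she should purify CD4 cells and re-stimulate equal viable numbers from every arm for three days.

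Next, she should compute A/V and flag decreases beyond replicate variation, using a rule written before she sees the new T values. C/A should be about one, or CD3 engagement may be acting independently of the target. C also needs enough room above the quantification limit for a further decrease to show.

She can then estimate the engager's effect as 100 × (1 − T/C), with replicate medians and a rank test. The report should give all donors, combined and separated by flag, and call flagged nulls inconclusive. Several flags would warrant more recruitment.

If vials run short, she should omit A and keep V. C/V approximates the agonist effect provided the control is largely inert, although using C in both ratios lets noise inflate group differences.

Evidence that flags predict non-response is lacking, so she should exclude nobody. Her wording should also reflect that RNA is an indirect measure, which can fall without killing or stay high despite it.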